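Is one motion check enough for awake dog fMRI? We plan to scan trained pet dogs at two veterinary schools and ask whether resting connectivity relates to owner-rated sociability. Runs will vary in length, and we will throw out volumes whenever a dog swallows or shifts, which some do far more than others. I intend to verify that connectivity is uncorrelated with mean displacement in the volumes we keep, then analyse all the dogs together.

No, you should also test how much each dog lost. Your mean says nothing direct about discarded volumes. In human resting scans processed with CONN, connectivity can pass against mean motion yet vary with frame loss. Dogs and your software could turn out differently, but finding out is cheap.

After denoising, correlate every connection across dogs with mean displacement, number of volumes discarded and proportion kept. Do this separately for each school. Shuffle the dogs to generate null distributions, and look for over 95% overlap with the observed distributions on each measure, which is the commonly used bar.

Remove dogs with corrupted images, failed template normalisation or a kept proportion below Q1 − 3 × IQR, using quartiles from both schools together. These exclusions clear most failing sites in those human data. Rerun all three checks to learn what they achieve in yours.

Then check the combined sample, because it can fail on proportion kept although each school passes. Finalise your list of dogs and your denoising before you bring in the sociability ratings.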